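What does the right size actually prove? I've been reading about a palmitate-tagged oligonucleotide that runs with albumin-sized material when plasma is fractionated. The peak can remain when albumin is absent, perhaps because a scarcer protein of similar dimensions holds the oligonucleotide tightly.

Then there is the supposed 56 kDa amyloid assembly on mouse brain blots. The antibody can light up that region in animals expressing mutant human tau without human amyloid precursor, possibly by recognising tau. Both times, size invites a name that it cannot confirm.

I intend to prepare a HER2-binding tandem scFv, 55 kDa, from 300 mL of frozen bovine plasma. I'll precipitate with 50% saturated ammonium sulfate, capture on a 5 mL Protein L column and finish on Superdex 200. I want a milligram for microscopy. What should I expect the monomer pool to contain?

I'd be naming that pool from its elution volume, and equal-sized molecules collapse into one entry. My scFv is the expected occupant, as albumin and amyloid were, while plasma supplies the alternatives. I should expect apparent purity and yield to err high.

The particulars come from this system, and I couldn't deduce them. Protein L eluates can contain bovine IgG, probably because slight retention of something so plentiful matters. Albumin–product complexes mostly elute early, but a 50 kDa kappa species runs with the monomer.

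Having no Fc gives me a reason to use Protein G. I'll load the eluate in PBS at pH 7.2, keep the flow-through, and check IgG removal and product recovery. Kappa may survive that, so after Superdex I'll silver-stain 500 ng per fraction on 8% gels, comparing reduced samples for a shift to 25 kDa. Only the cleanest fractions after the dimer shoulder go into the pool.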